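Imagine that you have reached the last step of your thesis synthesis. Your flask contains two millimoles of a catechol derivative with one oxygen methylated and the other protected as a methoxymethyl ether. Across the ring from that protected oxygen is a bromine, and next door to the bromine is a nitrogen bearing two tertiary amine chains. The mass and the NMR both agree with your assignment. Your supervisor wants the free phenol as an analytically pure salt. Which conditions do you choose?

Many of you will say HCl in methanol, but look at where those donors send their electrons. They make the carbon holding bromine easy to protonate, and we think an equilibrium follows:

ArBr + HX ⇌ ArH + BrX

If X is chlorine, you have made a debrominated ring and a chlorinating mixture together, so you can finish with three compounds. If X is bromine, you have made Br₂, which can give your product back. So match the acid to the halogen on the ring.

Take your free base up in 20 mL of dry methanol at −60 °C. Drip in 0.60 mL of acetyl bromide, remembering that HBr formation releases heat. Give it thirty minutes in the bath and around twelve hours at room temperature. Once conversion is complete, simply evaporate. You now have the hydrobromide, possibly a trihydrobromide, so get an elemental analysis.

The mechanism is unproven and the scope barely explored. Rehearse on a little material, and search its mass spectrum for ions 44 and 78 below your ⁷⁹Br peak, which reveal chlorination and bromine loss respectively.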